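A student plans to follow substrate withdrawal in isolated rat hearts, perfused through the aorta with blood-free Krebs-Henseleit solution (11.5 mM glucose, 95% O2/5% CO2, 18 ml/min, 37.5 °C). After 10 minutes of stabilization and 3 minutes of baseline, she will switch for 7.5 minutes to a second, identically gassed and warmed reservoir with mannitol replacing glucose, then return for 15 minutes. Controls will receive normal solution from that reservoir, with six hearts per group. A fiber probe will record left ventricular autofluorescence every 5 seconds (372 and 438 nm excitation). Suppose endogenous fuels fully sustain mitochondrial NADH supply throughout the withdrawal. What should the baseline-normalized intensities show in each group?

Excitation at 372 nm reports mainly mitochondrial NADH, while 438 nm reports mainly oxidized flavoproteins. A failing fuel supply would lower the first signal and raise the second. Since endogenous fuels sustain NADH supply here, any such change must come from something else in the procedure.

The second reservoir and its tubing could alter oxygen delivery. Blood-free buffer carries little reserve, so a bubble, interrupted flow or substantial gas loss would raise NADH fluorescence and lower flavin fluorescence. However, gassing, temperature and flow are matched, and 18 ml/min is a reasonable supply for a rat heart. With primed lines, any disturbance should be small and brief. Controls undergo the same switch, so it should not create a consistent group difference.

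Mannitol is the only added reagent. It neither absorbs nor fluoresces appreciably at these wavelengths and is not a useful cardiac fuel. Replacing 11.5 mM glucose preserves osmolarity, and although mannitol stays outside cells, free intracellular glucose is normally low, so little water should shift. Its radical scavenging should scarcely affect well-oxygenated tissue. Losing glucose may lower cytosolic NADH, but that pool contributes little fluorescence, and glycogen will support some glycolysis over 7.5 minutes.

The buffer, light and probe can also cause drift through tissue swelling, bleaching and changing contact. Over about 25 minutes of recording, a rough allowance is several percent. This could resemble a weak response in a single trace, but it should affect both groups alike and would not reverse when glucose returns.

Both normalized intensities should therefore stay near 1.0 in both groups through baseline, withdrawal and return, apart from shared drift and perhaps small switching transients. The glucose-free hearts should track the controls, with no sustained NADH fall, flavin rise or recovery rebound.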